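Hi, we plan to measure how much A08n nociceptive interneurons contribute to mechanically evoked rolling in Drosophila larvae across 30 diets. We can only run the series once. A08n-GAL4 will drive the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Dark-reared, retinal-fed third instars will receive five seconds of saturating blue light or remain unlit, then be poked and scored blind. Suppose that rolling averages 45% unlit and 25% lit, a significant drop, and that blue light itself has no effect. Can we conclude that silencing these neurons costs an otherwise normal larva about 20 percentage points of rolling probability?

I have a 20-point difference between lit and unlit larvae of the same genotype. Blue light alone does nothing, scoring is blind, and both groups eat retinal, so none of those explains it. Aion stays open for many minutes, which makes closure before a prompt poke unlikely. Activating the channel evidently reduces rolling.

The claim about an otherwise normal larva needs more, though: 45% has to be what these animals would do without Aion. Could their neurons already be partly inhibited? The 20xUAS vector and trafficking signals are designed to put a lot of channel in the membrane, where even slight dark conductance could matter in a small neuron. A bistable channel also accumulates activation from dim light. Dark rearing limits that exposure, but it cannot prevent intrinsic leak, effects of heavy expression, or circuit compensation during development.

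If normal larvae rolled at 65%, for example, the loss would be 40 points, half of it hidden in my baseline. I would still see exactly the stated result. Nor can I recognise 45% as normal, since rolling depends strongly on poke force and rearing conditions.

I don't know that this construct disturbs A08n in the dark, and it may well not. But days of strong expression make it credible, and nothing in the design tests it. Diet could also change expression or retinal uptake, so a baseline shift might masquerade as a dietary effect on the neurons' contribution. Checking one diet would not settle that, and with only one run I cannot add matched controls later. Omitting retinal would leave the protein burden in place, so I need larvae without driven Aion expression.

As it stands, I can claim only a 20-point effect of illumination in Aion-expressing larvae, with a real risk of misstating the cost to a normal animal. I would include retinal-fed, unlit, background-matched larvae lacking the driver on every diet, and make the broader claim only if their rolling closely matches that of the unlit Aion group.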